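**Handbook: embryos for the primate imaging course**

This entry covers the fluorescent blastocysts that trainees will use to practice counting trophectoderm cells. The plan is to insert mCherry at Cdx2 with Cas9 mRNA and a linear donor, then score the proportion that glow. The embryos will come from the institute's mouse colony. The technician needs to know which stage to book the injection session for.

Most people would choose two-cell injection, and here that is right.

1. Take the timing from the species. In cynomolgus embryos, two-cell injection yields far fewer positives than zygote injection, so monkey work uses zygotes with CasRx knockdown of POLQ. These are mouse embryos, in which two-cell injection beats zygote injection.
2. Prepare the knock-in mix with POLQ knockdown, because in mice its benefit adds to the two-cell advantage.
3. Book the session for the two-cell stage, inject both blastomeres so that each receives donor, and count red blastocysts as usual.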